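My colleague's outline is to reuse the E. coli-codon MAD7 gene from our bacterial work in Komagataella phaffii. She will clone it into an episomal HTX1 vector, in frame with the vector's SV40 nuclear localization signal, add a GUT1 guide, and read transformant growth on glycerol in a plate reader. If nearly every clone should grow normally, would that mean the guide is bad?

That result would not convict the guide. In this system, E. coli-codon MAD7, like human-codon MAD7, edits GUT1 far better with the host's Set7 localization signal than with SV40. Ordering more guides would miss that fix. She should replace SV40 with a C-terminal Set7 signal and test both plasmids side by side with one proven guide, scoring about 40 random clones each. If both are poor, she should examine the coding sequence, scaffold and guide expression. If Set7 is far better, she should keep it.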